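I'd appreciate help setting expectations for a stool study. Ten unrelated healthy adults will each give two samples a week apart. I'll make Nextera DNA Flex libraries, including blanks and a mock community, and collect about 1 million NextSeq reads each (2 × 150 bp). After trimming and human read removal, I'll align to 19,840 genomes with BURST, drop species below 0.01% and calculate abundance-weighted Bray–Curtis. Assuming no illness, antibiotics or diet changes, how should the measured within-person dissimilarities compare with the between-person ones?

Bray–Curtis on relative abundances equals half the summed absolute differences between two profiles, so it responds mainly to how reads are divided among the common species. If people had no persistent individual communities, samples a week apart would be about as dissimilar as samples from strangers.

Shallow sequencing could hide a real difference by adding counting noise and losing rare taxa. However, even if only half the reads are assigned, a species at 1% receives about 5,000 reads, with roughly 1.4% counting error, and one at the 0.01% cutoff receives about 50. Across a few hundred species, this adds a dissimilarity of roughly 0.01, whereas masking individuality would take several tenths. Even 100 species flickering across the cutoff would contribute only about 0.005.

Incomplete references and shared sequence could also make people look more alike, because missing organisms go uncounted and different strains collapse into one species. The common gut species should be reasonably represented in a database of this size, though, and unrelated adults differ greatly in their proportions. These biases may shift the values but are very unlikely to erase the contrast.

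Within-person dissimilarities should therefore be clearly lower than between-person ones, as a rough guide 0.15 to 0.35 against 0.5 to 0.8. Most or all samples should have the same donor's other sample as their nearest neighbour, although one variable donor or two similar people may produce a little overlap. One million reads is ample for this comparison.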